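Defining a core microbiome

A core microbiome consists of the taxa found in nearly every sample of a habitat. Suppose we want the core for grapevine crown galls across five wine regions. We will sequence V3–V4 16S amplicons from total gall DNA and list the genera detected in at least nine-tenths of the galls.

Detection requires bacterial depth, and standard primers spend almost all of a gall's reads on the host, shrinking the apparent core. Choose a reverse primer with one 3′-terminal chloroplast mismatch. Chloroplast reads nearly disappear, while mitochondrial reads persist. Since proofreading can remove mismatches, place one phosphorothioate bond between the final two bases or use non-proofreading Taq, precautions established on other templates though not chloroplast. The grapevine success under proofreading is unexplained, and laboratories' results differ. Verify taxonomic coverage, run a small pilot against standard primers, and adopt the replacement once it suppresses chloroplast.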